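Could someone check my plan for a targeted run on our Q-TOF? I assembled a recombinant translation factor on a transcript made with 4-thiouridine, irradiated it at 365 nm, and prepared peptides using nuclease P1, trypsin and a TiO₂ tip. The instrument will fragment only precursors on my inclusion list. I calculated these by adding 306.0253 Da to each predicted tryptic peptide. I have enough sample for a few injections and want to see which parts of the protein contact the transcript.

Add a second target at +385.9916 Da for every peptide, and put that mass in your database search too. It corresponds to 4-thio-UMP that has lost H₂S and gained HPO₃. Your new targets will sit 39.9832 m/z above the existing ones at charge 2+, and 26.6554 above them at 3+.

Your calculation follows sensibly from P1 leaving one 5′ phosphate. After TiO₂, though, the two-phosphate mononucleotide can be the most frequent form. With targeted acquisition, omitting it means its spectra are never recorded, so reanalysis cannot help. Dinucleotide targets would miss it as well.

Include peptides with up to two or three missed cleavages, and let the adduct break apart when scoring fragments. Check that serines, threonines and tyrosines lack phosphate, since a phosphopeptide with your original adduct has an identical mass. A true diphosphate largely survives lambda protein phosphatase, which is the reason for assigning the extra phosphate to the nucleotide.

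How well its abundance carries over between samples and instruments is uncertain, so use your first injection to compare both forms.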